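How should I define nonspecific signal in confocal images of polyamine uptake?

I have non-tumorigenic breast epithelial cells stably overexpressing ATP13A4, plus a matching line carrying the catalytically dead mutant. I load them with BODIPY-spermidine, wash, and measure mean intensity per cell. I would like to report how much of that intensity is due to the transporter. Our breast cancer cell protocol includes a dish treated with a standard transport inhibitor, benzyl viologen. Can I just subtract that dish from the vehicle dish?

Best answer: That subtraction could credit a very active transporter with almost nothing. Benzyl viologen can lower native uptake in breast cancer cells yet leave ATP13A4 overexpressers as bright as vehicle controls.

Instead, pretreat for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, which competes for uptake, and then add your probe. Expect dimmer wild-type cells, though blockade may be partial. For the transporter's full contribution, subtract mutant intensity from wild-type intensity in vehicle dishes imaged at identical settings. The overexpression evidence covers one cell background, so image both drugs in yours.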